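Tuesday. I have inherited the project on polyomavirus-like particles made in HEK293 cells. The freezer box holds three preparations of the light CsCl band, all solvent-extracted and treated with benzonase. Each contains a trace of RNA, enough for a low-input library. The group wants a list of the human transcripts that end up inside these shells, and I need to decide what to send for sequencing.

What would that layer contain if the cells made no shells? Cellular RNA can survive this whole purification, benzonase included, so sequencing the frozen tubes alone cannot identify cargo.

I need fresh preparations alongside equal numbers of mock-transfected cells. I will collect each mock at exactly the light band's position, however blank it looks, and process everything identically. For each transcript, I will divide particle counts per million by mock counts per million, initially requiring eightfold enrichment and adjusted p below 0.01. Anything unenriched, even abundant rRNA, stays indistinguishable from background.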